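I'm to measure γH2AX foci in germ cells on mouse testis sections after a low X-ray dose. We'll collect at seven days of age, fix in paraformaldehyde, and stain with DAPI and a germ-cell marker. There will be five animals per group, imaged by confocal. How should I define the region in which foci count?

A nuclear outline can pick up label from anything lying flush against it, and in testis I think of the acrosome. Anti-γH2AX may cross-react there and exaggerate spermatid damage. That is uncertain, with mixed results between labs, so for spermatids I'd check with an acrosome marker, as no-primary and sex-body controls would miss it.

But the error requires an acrosome. At seven days the germ cells are spermatogonia, and the first spermatids won't appear until about three weeks. Neither my cells nor their neighbors have one. I'll select germ cells by their marker, take the whole DAPI mask of each nucleus, and count foci at one threshold for both groups.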